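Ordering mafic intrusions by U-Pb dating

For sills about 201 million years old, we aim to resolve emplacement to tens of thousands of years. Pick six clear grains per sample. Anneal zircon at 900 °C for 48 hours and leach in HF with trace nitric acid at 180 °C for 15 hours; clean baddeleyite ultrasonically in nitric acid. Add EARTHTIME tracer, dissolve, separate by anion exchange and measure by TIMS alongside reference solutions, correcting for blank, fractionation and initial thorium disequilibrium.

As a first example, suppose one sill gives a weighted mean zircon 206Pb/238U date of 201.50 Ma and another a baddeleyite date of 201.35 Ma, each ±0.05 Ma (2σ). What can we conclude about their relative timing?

The dates differ by 0.15 Ma, with a combined 2σ uncertainty of about 0.07 Ma, so the difference is analytically resolved. Reading it as emplacement order requires both minerals to have retained their lead equally well.

Their treatments differ on exactly this point. Annealing and HF leaching remove damaged zircon domains that have lost lead. Nitric acid washing only cleans baddeleyite surfaces, leaving any lead-depleted margins in the analysis. The whole gap corresponds to just 0.15/201.5, or about 0.075% lead loss, which is quite plausible for thin baddeleyite blades. Similar small losses across grains can still give a tight mean, and concordance cannot expose so slight a shift. Tracer and reference solutions do not correct it.

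Zircon that crystallised before emplacement could also widen the gap, although this is less likely in mafic sills, where zircon usually grows late.

The order is therefore unresolved. The first sill probably crystallised near 201.50 Ma, while 201.35 Ma is best treated as a minimum age for the second, which could be younger, coeval or older. Ordering them requires chemically abraded zircon from both or a cross-cutting relationship. Dating both minerals from one sample would help gauge the offset.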